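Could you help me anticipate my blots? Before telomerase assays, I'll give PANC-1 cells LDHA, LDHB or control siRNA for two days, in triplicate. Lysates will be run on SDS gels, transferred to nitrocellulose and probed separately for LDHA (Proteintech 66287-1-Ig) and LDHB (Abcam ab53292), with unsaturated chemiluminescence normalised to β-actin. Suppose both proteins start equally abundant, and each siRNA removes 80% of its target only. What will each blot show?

If I picture these blots misleading me despite even actin, unsaturated bands and consistent triplicates, I have to work back to what each band contains. LDHA and LDHB share roughly three quarters of their sequence and both run at about 35 to 37 kDa. An antibody recognising both could give one tidy band, and neither actin nor the control siRNA would reveal the mixture.

How much cross-reaction would it take? With equal starting amounts and an antibody that binds both equally, either knockdown would leave (20 + 100)/200, or 60%, of the signal. I would then mistake two strong, selective siRNAs for weak, unselective ones. If the antibody saw the other protein only a tenth as well, the intended knockdown would read about 27% and the opposite one about 93%, and my interpretation would hold. So I need substantial cross-reaction to get a wrong answer.

Do I have reason to expect that? A quarter of the sequence differs, which leaves plenty of distinct surface for antibodies to recognise, and these two subunits are routinely told apart by western blot. These are monoclonal reagents sold against their respective subunits. I can't establish their specificity from catalogue numbers, but homology alone doesn't make strong cross-reaction likely. I also notice that the design would expose it, provided all three lysates go on both blots. Given selective siRNAs, a cross-reactive antibody would lose signal in both knockdown lanes.

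I therefore expect a reciprocal pattern. On the LDHA blot, the band should fall to about 20% of control with LDHA siRNA and stay near 100% with LDHB siRNA. On the LDHB blot, it should fall to about 20% with LDHB siRNA and stay near 100% with LDHA siRNA. Actin, at about 42 kDa, should be even across the lanes.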